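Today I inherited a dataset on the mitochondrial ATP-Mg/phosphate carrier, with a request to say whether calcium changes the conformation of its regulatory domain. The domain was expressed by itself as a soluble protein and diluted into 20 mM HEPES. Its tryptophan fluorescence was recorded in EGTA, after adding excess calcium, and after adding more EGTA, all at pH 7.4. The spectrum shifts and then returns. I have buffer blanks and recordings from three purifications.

These spectra arise from tryptophans reporting on their surroundings. When the protein rearranges, their exposure to water and to nearby quenching groups can change, altering the wavelength or intensity of emission.

EGTA against calcium in dilute buffer does make me pause. In uptake assays with anionic liposomes, that comparison can fake regulation, because the membrane loses its counter-charges and calcium restores them. There I would keep magnesium in both conditions and test a construct without the sensor. But this cuvette holds a soluble domain. It contains no bilayer, and the signal does not depend on vesicles retaining anything, so the straightforward comparison stands.

I will subtract the matching blanks, correct for dilution at each addition, and calculate the intensity-weighted mean emission wavelength. Then I will take the calcium-minus-EGTA difference for each purification and report its mean and spread. The return after chelation argues against bleaching or irreversible aggregation.

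If the three purifications agree, I will write that calcium causes a reversible spectral change consistent with a conformational change in the isolated domain.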